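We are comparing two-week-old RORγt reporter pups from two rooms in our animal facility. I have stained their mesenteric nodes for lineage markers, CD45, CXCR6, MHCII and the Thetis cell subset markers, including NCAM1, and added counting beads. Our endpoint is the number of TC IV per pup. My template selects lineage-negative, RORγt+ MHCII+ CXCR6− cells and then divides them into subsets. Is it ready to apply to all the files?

Yes, you can use it as it stands. Requiring RORγt signal causes trouble when the goal is total TC I, because that subset expresses very little and nearly half can fall below the reporter threshold. Your endpoint is TC IV, which express enough RORγt for the conventional gate to work.

Set the threshold on a reporter-free mouse, apply the template to live CD45+ singlets, and identify TC IV with your usual subset markers. Multiply their events by beads added over beads acquired, divide by the fraction stained, and compare the rooms.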